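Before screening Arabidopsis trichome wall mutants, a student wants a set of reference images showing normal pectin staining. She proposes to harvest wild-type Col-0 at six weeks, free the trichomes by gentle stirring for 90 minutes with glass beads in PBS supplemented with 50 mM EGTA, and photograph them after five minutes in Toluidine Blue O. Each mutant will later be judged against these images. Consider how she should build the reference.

1. What should she change?

She should stain for about an hour. At five minutes, stirred wild-type trichomes are mostly pale, unlike vortexed ones, so her reference would itself look short of pectin. After an hour both types are pinkish purple, going by simple visual assessment. She should also confirm pectin in a second aliquot with Ruthenium Red, which works after either release but might not expose a partial loss.

2. Why do stirred trichomes color late?

The cause is unknown. Vortexing might damage walls so that dye enters sooner, or break pectin into more stainable material. Alternatively, longer contact with EGTA might remove or modify some easily reached pectin. The eventual color makes wholesale loss unlikely.

3. Can she apply the same timing to the mutants?

She can't assume so, because their timing hasn't been worked out. For each line, she should vortex half a stirred preparation with beads for 3 × 30 seconds and stain both halves for 5 and 60 minutes. Before comparing intensities, she should seek a common plateau at 5, 30, 60 and 120 minutes, though even that may not make them comparable. For now, she should make the wild-type reference at one hour, with Ruthenium Red images alongside.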